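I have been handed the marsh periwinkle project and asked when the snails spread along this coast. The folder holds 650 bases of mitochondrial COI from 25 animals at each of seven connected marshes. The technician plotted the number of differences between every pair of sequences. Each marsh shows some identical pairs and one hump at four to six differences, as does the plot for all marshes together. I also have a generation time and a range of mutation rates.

My first thought is Arlequin's spatial expansion model. Is there a reason to distrust it here? It misleads when the mismatch distribution has two nonzero peaks, because τ tends to follow the dominant one while the fit test still passes. Marshes with a shared history could then get very different dates.

But these plots have one hump, in the same place everywhere. A single marsh could have lost a peak by chance, yet pooling uncovers nothing more. The identical pairs reflect recent local ancestry, which the model allows for. I have no reason to simulate successive expansions.

I will fit each marsh, overlay the observed and expected curves, and check the fit test. Where the model fits, I will take τ and its bootstrap interval. The age in years is τ × g/(2μL), with g the generation time in years, μ the rate per site per generation, and L equal to 650. I will report the range across marshes and plausible rates, since halving the rate doubles the age.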